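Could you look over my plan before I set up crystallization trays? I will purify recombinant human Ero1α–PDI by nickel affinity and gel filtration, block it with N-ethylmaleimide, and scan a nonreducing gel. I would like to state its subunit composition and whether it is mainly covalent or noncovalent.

Expect a faint linked band, around 15%, even with equal amounts of both partners. Don't call the remainder noncovalent. Changing Cys400, PDI's a′ resolving cysteine, to alanine lifts linkage to around 90%, and wild type probably loses bonds as SDS unfolds it.

Add an equally loaded reduced lane for composition, and block C400A complex alongside your sample. Quote both results separately, since neither tells you how much wild type is bonded. Describe your preparation as "at least this percentage covalent," using its own gel value, and go ahead with the trays.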